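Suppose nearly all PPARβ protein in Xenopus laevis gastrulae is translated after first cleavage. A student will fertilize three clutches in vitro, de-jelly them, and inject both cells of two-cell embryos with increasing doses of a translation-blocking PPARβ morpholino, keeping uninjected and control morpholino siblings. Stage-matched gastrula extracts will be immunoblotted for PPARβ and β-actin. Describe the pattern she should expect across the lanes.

A translation-blocking morpholino prevents new protein synthesis from its target mRNA but leaves existing protein alone. Here nearly all the PPARβ in a gastrula is made after first cleavage, so injection at the two-cell stage comes early enough to intercept most of it, whether the message is maternal or zygotic. Injecting both cells distributes the morpholino through the embryo, and it remains stable over the roughly half a day needed to reach gastrulation.

Could toxicity or binding to unintended transcripts confuse the result? Either could cause axis defects, which would matter if she were attributing a phenotype to PPARβ loss. Her measurement, however, is the target protein itself. To mimic knockdown, a side effect would have to lower PPARβ relative to β-actin, and the likeliest route, developmental delay, is dealt with by matching stages. Direct inhibition will lower the band whether or not some embryos later develop abnormally.

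She should therefore expect PPARβ bands of full and similar intensity in the uninjected and control morpholino lanes, followed by progressively weaker bands as the PPARβ morpholino dose rises. Once the dose is sufficient to block most translation, the band should level off at faint or undetectable, because little protein predates the injection. β-actin should stay approximately even across all lanes, so the PPARβ-to-actin ratio falls with dose in each of the three clutches.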